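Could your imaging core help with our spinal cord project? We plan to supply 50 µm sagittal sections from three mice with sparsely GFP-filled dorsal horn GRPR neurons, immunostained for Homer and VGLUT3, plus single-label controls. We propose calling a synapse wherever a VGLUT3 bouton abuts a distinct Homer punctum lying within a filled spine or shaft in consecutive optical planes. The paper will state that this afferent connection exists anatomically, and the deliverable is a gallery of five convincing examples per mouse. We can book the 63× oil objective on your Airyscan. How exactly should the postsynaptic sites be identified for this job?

Homer puncta are a standard marker of excitatory postsynaptic sites in the dorsal horn, so the proposed criterion should work. It would fail if these particular synapses lacked detectable Homer, or if convincing appositions were actually contacts onto neighboring cells.

Some synapses may stain weakly, and antibody penetration can be incomplete in 50 µm sections. Both would cause undercounting, which matters for densities or proportions but hardly for five positive examples per mouse. False assignment is more relevant, because VGLUT3 afferent terminals can sit in glomeruli surrounded by several dendrites. However, sparse GFP filling and the requirement that Homer lie within the filled profile across consecutive planes address this directly, and Airyscan resolution is adequate for that judgment. The single-label controls cover bleed-through. Other VGLUT3 axons exist, but the dense plexus in inner lamina II comes predominantly from low-threshold C mechanoreceptors, so afferent identity is a reasonable reading there.

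The proposed definition is very likely sufficient, and the work can go ahead as planned. Collect Airyscan stacks with the 63× oil objective at roughly 0.15 µm steps where filled dendrites cross that plexus, using routine channel alignment. Identify each postsynaptic site as a discrete Homer punctum inside a GFP spine or shaft in at least two consecutive planes, then accept it when a VGLUT3 bouton directly abuts that punctum. Present the five examples per mouse as single optical planes with separate and merged channels.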